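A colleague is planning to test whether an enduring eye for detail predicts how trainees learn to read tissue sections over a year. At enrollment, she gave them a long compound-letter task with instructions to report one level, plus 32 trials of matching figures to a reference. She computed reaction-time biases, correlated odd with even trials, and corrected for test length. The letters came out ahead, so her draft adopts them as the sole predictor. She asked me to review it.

The draft may have discarded the better predictor. An enduring characteristic must show up again on another day, and agreement between halves cannot establish that. Passing states probably influence both halves of the instructed task, whose bias typically correlates only 0.3-0.4 across a week. Matching with no assigned level appears steadier, and even its reaction-time bias can repeat at around 0.7.

Nor does the corrected matching coefficient rule that out. With eight or fewer responses behind each half's medians, it is a shaky estimate, and correction does not remove the uncertainty.

I recommend making matching the provisional predictor and calling the trainees back. For each task, turn each session's split-half h into 2h/(1+h). Divide the between-session correlation by the geometric mean of those two values to estimate how stable the underlying bias is. Bootstrap trainees for intervals, and choose on retest performance. If matching proves stable but noisy, add trials. Evidence for its reaction-time score is narrow and does not establish stability over a year, so repeat it when training ends.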